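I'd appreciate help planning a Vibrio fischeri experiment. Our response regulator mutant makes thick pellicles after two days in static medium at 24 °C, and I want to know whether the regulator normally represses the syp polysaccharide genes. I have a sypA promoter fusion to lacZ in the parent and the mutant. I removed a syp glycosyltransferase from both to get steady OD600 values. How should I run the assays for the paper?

First put the reporter into the wild type and regulator mutant with the syp locus intact, because that pair decides what you can say about pellicles. Removing the glycosyltransferase can make a regulator look like a meaningful repressor when it hardly affects the promoter in producing cells. The evidence is too narrow to predict whether yours behaves that way.

1. Grow the new pair beside your existing pair, static at 24 °C, since shaking may change the answer.
2. Homogenize entire cultures and confirm that duplicate aliquots match.
3. Calculate Miller units: 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If clumps remain, lyse fully and use total protein for all four strains.
4. Give each pair's fold change and absolute difference, and test the regulator-by-background interaction by two-way ANOVA on log activity.
5. If only the glycosyltransferase mutants respond, remake them to exclude secondary mutations. Call a reproducible response background dependent.

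Should the intact pair barely differ, investigate other matrix components, such as cellulose, with deletions and reporters.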